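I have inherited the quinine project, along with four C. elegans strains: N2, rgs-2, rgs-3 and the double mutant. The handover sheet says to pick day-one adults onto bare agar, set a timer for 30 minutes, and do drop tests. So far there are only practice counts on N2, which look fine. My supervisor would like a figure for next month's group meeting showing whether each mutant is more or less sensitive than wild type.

The detail that matters is that one 30-minute timer serves both the singles and the double. These mutants tend to look defective soon after leaving food and hypersensitive later. The singles should have crossed over by about half an hour, but the double may need 45 to 60 minutes. I could time everything perfectly and still label it insensitive, or decide that the mutations suppress each other.

The likely reason is that too much signaling in ASH cuts synaptic output until food deprivation brings it down to a level that enhances avoidance. Two missing inhibitors would take longer to offset. That has not been tested directly, and the timings are only a guide, so I need my own curves.

I will run all four strains at 10, 30, 45 and 60 minutes off food, with different animals at each point and staggered transfers to keep the scoring windows tight. N2 goes into every point because its avoidance declines too.

Each time gets buffer, 1 mM quinine for hypersensitivity and 10 mM for response failure. I will put the drop ahead of a worm moving forward and accept a reversal within four seconds of contact. Four strains, four times and three solutions make 48 conditions. At 40 animals each, that is 1,920 tests across three days, so I should ask for help. Even that only pins differences to about 20 percentage points, and anything subtler will need more.

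For each dose and time, I will subtract the N2 fraction from the mutant fraction, plot the difference against time, and test the genotype-by-time interaction. If the double is still rising at an hour, I will go longer before calling it insensitive. Recovery at 10 mM with hypersensitivity at 1 mM would justify calcium imaging to look for excess signaling.

The figure will show whole curves labeled by dose and time. Afterward I will pick routine waits, confirm them on fresh animals and update the sheet.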